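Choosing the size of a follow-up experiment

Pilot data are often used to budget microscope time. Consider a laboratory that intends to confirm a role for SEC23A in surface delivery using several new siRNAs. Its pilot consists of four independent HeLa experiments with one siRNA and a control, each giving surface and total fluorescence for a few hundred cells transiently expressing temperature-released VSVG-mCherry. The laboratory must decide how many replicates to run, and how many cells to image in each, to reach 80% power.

The calculation depends above all on the effect size, and here that depends on cargo load. As a rough guide, SEC23A depletion lowers transport by a tenth in modest expressers and by three tenths in high expressers, probably because SEC23B can carry light traffic alone. Pooling cells or excluding bright ones yields something near the smaller figure. Since the required replication scales roughly with the inverse square of the effect, a feasible experiment can then appear unaffordable. Plan around the high expressers instead.

1. Recover all healthy, cargo-positive pilot cells, including the brightest and those lacking surface stain. Verify unsaturated detection and sufficient antibody, and impose no expression ceiling.
2. Express transport as background-corrected surface fluorescence over background-corrected mCherry.
3. Define low, medium and high classes with boundaries common to both conditions within a replicate, chosen before comparison. The control's 80th percentile is a reasonable, though unvalidated, threshold for high.
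4. Obtain R, the knockdown median over the control median, for every class and replicate. Tabulate percentage inhibition, 100 × (1 − R), by class.
5. Take the mean, d, and standard deviation, s, of high-class log R. For 80% power at a two-sided 5% level, the number of replicates is approximately 7.85 × (s/d)² + 2, rounded up. Small pilots are imprecise, so repeat this with a smaller effect and a larger s.
6. Budget at least 50 to 100 cells in the high class, which means about 250 to 500 cargo-positive cells per condition and replicate.
7. Prespecify high-class log R against zero as the primary test, and log R(high) − log R(low) as the test of load dependence. Commit to reporting all classes.

The guide figures have narrow support. Before booking time, confirm that the pilot's transport curves separate with increasing expression, that conditions have similar expression within classes, and that nearby thresholds give similar answers. The resulting design tests export under heavy load and leaves the effect on endogenous cargo open.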